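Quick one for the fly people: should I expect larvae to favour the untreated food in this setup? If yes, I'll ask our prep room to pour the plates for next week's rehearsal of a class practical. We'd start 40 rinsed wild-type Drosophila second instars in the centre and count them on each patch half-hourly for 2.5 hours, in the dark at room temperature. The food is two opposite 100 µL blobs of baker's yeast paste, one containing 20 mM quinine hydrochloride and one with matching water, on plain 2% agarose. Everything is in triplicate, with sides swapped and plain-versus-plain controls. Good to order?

Yeast is a powerful attractant, and both blobs will smell of it, so larvae leaving the centre should reach either one about equally often. Quinine acts mainly on contact. Any preference will therefore develop as larvae taste the treated paste, feed less and wander off, while those on the plain paste tend to stay.

Could the yeast mask the bitterness? It will probably soften the response, and some quinine may bind to the cells. But 20 mM is a strong dose for an animal that avoids quinine at a few millimolar, and it is well within the solubility of the hydrochloride. With untreated food on the same plate, a larva also has little reason to put up with it.

Is there enough time for them to sort themselves out? Second instars can cross an ordinary dish in minutes, so 2.5 hours allows repeated visits. The first count may look fairly even, but the later ones should reveal the drift. They are also well short of the wandering stage, when larvae leave food regardless of its taste, and forty of them will not exhaust 100 µL of paste during the session.

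Might the quinine spread far enough to spoil the contrast? A small molecule diffuses only a few millimetres through agarose in that time, whereas the patches are centimetres apart. The matching water takes care of differences in paste consistency, darkness removes light as a cue, and the swapped sides and plain-versus-plain plates would expose a positional bias.

That leaves the size of the effect. Larvae cluster and burrow, so counts will be somewhat noisy, and three plates may give a clear direction without a precise estimate. How convincing it looks to a class is exactly what the rehearsal will tell you, and a separate pilot would only duplicate it.

Yes, I would expect more larvae on the untreated yeast, especially at the later counts, with some remaining on the quinine. Go ahead and order the plates as described.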